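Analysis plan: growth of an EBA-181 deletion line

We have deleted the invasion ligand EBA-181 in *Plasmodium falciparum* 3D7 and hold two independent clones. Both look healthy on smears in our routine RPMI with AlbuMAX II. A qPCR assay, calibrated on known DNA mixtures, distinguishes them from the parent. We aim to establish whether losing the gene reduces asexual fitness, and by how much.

The cost will be estimated in AlbuMAX and human serum in parallel, because a ligand knockout that looks nearly neutral in AlbuMAX can be severely impaired in serum.

One RPMI base will receive either 0.5% AlbuMAX II or 10% non-immune, blood-group-compatible serum. Supplement lots will stay fixed, with erythrocytes and handling matched. After two cycles of separate adaptation to each medium, synchronized rings of each clone will be mixed 1:1 with the parent in triplicate. We will sample at mixing and every 48 hours for eight cycles.

For each well, we will regress ln[p/(1−p)] on cycle number, where p is the knockout fraction, omitting values outside the quantifiable range. The cost s is minus the slope. We will report s and its standard error by medium and test the cycle-by-medium interaction.

Evidence for supplement dependence is narrow and may not extend to EBA-181, so we will repeat with another serum pool and erythrocyte donor. Follow-up will use AlbuMAX alone only if the media agree closely. Any null conclusion will name the media tested.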